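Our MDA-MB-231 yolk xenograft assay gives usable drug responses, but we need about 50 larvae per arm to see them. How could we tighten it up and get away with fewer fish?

The biggest gain usually comes from normalising each graft to its own starting size. I'd make these changes in order:

1. House larvae singly, image before dosing and at the endpoint, and analyse log final size with baseline and clutch as covariates.
2. At one day after injection, exclude small, scattered or misplaced grafts by preset criteria, then randomise.
3. Standardise delivery with strained cells in 2% PVP and frequent needle reloads.
4. Image in an agarose mould with fixed settings, preferably using a fluorescent protein, since dye persists in debris.
5. If scatter remains high, pilot the perivitelline space alongside yolk, where grafts can stall or shrink and mask drug effects. This varies between lines and labs, so image controls daily, then choose the site and endpoint with the clearest growth.

Cutting the standard deviation by 30% halves the fish needed, so 25 per arm is a reasonable target. If you already have baseline images, reanalyse those first.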